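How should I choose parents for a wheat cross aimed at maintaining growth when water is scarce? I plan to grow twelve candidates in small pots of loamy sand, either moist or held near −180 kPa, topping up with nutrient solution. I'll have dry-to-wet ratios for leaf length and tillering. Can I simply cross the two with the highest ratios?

Measure penetration resistance along with matric potential before choosing, and treat your ratios as responses to soil drying. Loamy sand can become about three times harder at your target, and resistance of that order shortens wheat leaves and cuts tillering even with plenty of water and nitrate. Cultivars differ in that response, so you could breed for a trait you didn't intend.

Pack extra pots identically and let plants dry some to your target. Drive a 2 mm, 30° cone penetrometer into their root zones and those of moist partners. Low, similar readings make hardening an unlikely confounder. A clear rise shows that the soil hardens, though it can't identify what limited growth. How much stunting hardening accounts for remains an open question.

Also equalize nutrient doses, since your dry pots would get less nitrate, and weigh pots to match drying rates among candidates.

If the cross must target water deficit specifically, varying strength and matric potential independently is the first thing to try. Otherwise, cross your best two and describe them as tolerant of drying in this soil.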